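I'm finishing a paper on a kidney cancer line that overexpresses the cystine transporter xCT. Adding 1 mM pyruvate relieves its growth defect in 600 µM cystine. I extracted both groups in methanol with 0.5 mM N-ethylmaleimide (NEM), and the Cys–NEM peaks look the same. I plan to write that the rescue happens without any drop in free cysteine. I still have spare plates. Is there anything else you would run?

Hold that sentence. Even your mild NEM treatment recovers cysteine that pyruvate had bound reversibly, so identical peaks can mask a real drop. Harvest the spare plates in 80% methanol without NEM. Measure 1DC and 3GC, cysteine's irreversible triose phosphate conjugates (both m/z 192.0336, negative mode), against labelled standards at matched cell volume. If both fall while the pyruvate adduct 2MTDC (190.0180, unspiked aliquot) rises, that supports sequestration. Check that triose phosphates and conjugate export have not shifted. These are lightly validated relative surrogates, so confirm that 0.5 µM erastin lowers them.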